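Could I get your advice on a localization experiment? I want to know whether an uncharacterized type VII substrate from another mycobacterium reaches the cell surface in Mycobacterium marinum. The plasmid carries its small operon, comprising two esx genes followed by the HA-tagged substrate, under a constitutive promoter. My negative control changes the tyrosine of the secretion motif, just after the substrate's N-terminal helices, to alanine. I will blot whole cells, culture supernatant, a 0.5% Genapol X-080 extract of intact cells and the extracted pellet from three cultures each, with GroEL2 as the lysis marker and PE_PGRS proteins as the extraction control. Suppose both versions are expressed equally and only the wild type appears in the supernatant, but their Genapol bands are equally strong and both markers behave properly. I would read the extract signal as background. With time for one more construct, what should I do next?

Equal expression means the mutant's absence from the supernatant is informative, and clean GroEL2 blots make lysis an unlikely source of either the supernatant or the extract signal. The PE_PGRS proteins show that the detergent worked. So the tyrosine matters for getting your protein into the medium. But does it matter for leaving the cytoplasm, or only for something later?

To reach the medium, the substrate must be recognized, cross the inner membrane, pass the outer membrane and come free of the capsule. A failure at any of those steps empties the supernatant. The motif usually acts at recognition, which favors your reading. However, your plasmid also supplies two Esx proteins, which may well bind the substrate's N-terminal helices and contribute secretion signals of their own. In an uncharacterized complex, one alanine might weaken export without abolishing it. If a reduced flow still filled the available sites on the surface, with only the excess being shed, you would see equal Genapol bands and only wild type in the medium. Calling that background would discard the very localization you are looking for.

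Your reading remains possible too. Unexported protein associated with the envelope might be drawn out by detergent while GroEL2 stays inside. Both explanations predict the same blots, so more cultures would not separate them. Moving the tag would not help either, and disabling one host ESX system would mean guessing which one this foreign substrate uses. Removing its likely partners requires no such guess.

I would therefore delete both esx genes from the tyrosine mutant plasmid, preserving the substrate's translation start, and fractionate it beside your two existing strains. Check the whole-cell level first, because substrates can be unstable without their partners, and a degraded protein would also vanish from the extract. If the level holds and the Genapol band disappears, that supports partner-dependent export to the surface. If the band persists, background becomes much more likely. I cannot confidently predict which you will see, so leave the localization open until then.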